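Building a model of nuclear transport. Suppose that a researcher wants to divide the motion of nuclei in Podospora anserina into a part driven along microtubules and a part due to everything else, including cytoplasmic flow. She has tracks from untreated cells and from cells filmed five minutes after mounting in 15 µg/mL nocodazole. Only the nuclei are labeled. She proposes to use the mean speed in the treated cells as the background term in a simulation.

Such tracks arise from nuclei moving on whatever microtubules the drug has left. They represent background only if essentially none remain. Her dose, about 50 µM, is customary for budding yeast, but Podospora retains bundles even at 175 µM and needs about 350 µM for immediate, nearly complete loss. Her background term could therefore include active transport, and the model would understate the role of microtubules.

The remedy is to calibrate before fitting. Dissolve nocodazole at 33 mM in DMSO, since the solvent percentage equals 100 × final concentration ÷ stock concentration. This keeps DMSO near 1.1% at 350 µM. Mount a fluorescent tubulin strain in fresh, crystal-free dilutions rising roughly twofold from 30 to 350 µM, and take the lowest that clears bundles within five minutes. Use the cell type being modeled, because bundle thickness varies. The quoted doses rest on little evidence and laboratories differ, so this check is essential.

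Finally, collect new tracks with matched solvent controls, and estimate background only from cells visibly free of bundles. Recovery after washout helps show that toxicity has not depressed the estimate.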